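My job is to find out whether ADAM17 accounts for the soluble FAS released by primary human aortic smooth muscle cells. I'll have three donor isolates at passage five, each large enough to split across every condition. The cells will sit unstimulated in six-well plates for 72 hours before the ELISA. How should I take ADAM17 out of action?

Donor variation is the obvious worry, but each isolate will supply its own controls.

I'm more concerned that I need to be able to believe a "no". If I interfere with something and the output carries on, either it wasn't needed or my interference didn't work. The output alone can't tell me which.

My reflex would be BB-94 or GM6001. But on slow, unstimulated FAS release in these cells, even 10 µM and 50 µM respectively, replaced daily, do little, while depleting ADAM17 clearly lowers it. The reason is unknown, so I can't design around it. I would end up calling a substantial contributor marginal.

So stable knockdown will decide. I'll use two independent lentiviral shRNAs, since siRNA might fade, with untransduced, empty-vector and non-targeting controls. After transduction I'll wait 48 hours, select in puromycin for 48, and allow 48 for recovery. Then I'll condition fresh medium for 72 hours, blot for ADAM17 at the start and finish, and normalize FAS to cell number.

For support, I'll overexpress TIMP-1, TIMP-2 and TIMP-3 separately against empty adenovirus, watching caspase-3 because TIMP-3 can kill these cells. A response to TIMP-3 alone would fit. I'll keep ADAM17 if both shRNAs reduce release, and reject it only if strong depletion leaves release unchanged, with a confidence interval that excludes a meaningful fall.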